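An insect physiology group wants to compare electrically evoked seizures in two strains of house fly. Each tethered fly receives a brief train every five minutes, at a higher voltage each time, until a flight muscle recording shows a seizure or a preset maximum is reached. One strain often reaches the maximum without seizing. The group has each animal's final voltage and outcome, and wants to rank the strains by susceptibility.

In an ascending series, the response to each voltage is measured in an animal that has already received every lower one.

**1. Can the non-responders be assigned thresholds above the maximum?**

They can only if the failed trains left them unchanged. In fruit flies, weak trains can apparently protect against later seizures despite five-minute rests, to a degree that depends on genotype. A strain that is easily protected could thus pass for one with a high threshold. That evidence is limited, and house flies need their own check.

**2. What experiment provides the check?**

Allocate unstimulated flies of each strain at random to two schedules. Keep the original for one, and begin the other comfortably above the voltage at which responders typically seize. Match the trains, rests and maximum, and confirm that non-responders still respond to single pulses.

**3. What should be compared?**

Compare the proportions that seize, using Fisher's exact test between strains under each schedule. With fixed thresholds, a strain's proportion should not depend on the start. A gap under both schedules supports the ranking. A gap confined to the low start points to prior stimulation or longer tethering, which a delayed high-start group can distinguish.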